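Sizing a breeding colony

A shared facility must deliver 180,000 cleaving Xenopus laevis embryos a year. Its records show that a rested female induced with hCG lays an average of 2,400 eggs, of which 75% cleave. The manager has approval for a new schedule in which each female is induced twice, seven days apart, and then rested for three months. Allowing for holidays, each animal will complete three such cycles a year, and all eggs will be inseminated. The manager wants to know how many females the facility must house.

A clutch laid seven days after the previous one contains about as many eggs, but a smaller share of them may cleave. A second induction therefore doubles egg output without necessarily doubling embryo output.

Let N be the first clutch size and p its cleavage proportion. Allow N × p embryos for the first induction and N × 0.65 × p for the second, making 1.65 × N × p per cycle. Here that is 2,970 embryos per cycle, or 8,910 per female per year. Dividing 180,000 by 8,910 and rounding up gives 21 females. Simply doubling the first clutch would suggest 17, which could leave the facility about a sixth short. Spare animals are needed in either case, because individual clutches sometimes fail.

The factor of 0.65 is conservative and rests on thinner evidence than the unchanged egg count. Before fixing colony size permanently, the manager should measure the ratio of mean second-week to mean first-week cleavage over several cycles. Rested females fertilised with the same sperm on the same day will help to expose day-to-day effects.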